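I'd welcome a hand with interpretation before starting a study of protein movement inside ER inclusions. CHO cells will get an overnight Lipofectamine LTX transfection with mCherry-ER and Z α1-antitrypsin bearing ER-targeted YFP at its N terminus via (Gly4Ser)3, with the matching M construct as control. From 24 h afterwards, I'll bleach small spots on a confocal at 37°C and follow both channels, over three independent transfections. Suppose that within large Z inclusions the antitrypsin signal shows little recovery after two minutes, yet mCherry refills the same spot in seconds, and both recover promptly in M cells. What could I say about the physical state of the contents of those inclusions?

Let's follow the antitrypsin. It enters the ER carrying YFP and can be secreted, degraded or retained. In a large Z inclusion we see the retained fraction, and after bleaching we measure how quickly unbleached molecules replace it.

Could the tag be what immobilizes it? YFP is bulky and could shift folding or polymerization rates. But it sits on a flexible linker at the N terminus, away from the C-terminal region involved in polymerization, and the identically tagged M protein stays mobile. Untagged Z also polymerizes and forms inclusions. The tag might alter how much accumulates, but it is unlikely to create this contrast.

Next we ask whether there is anything left to refill the spot. Bleaching a whole isolated inclusion would prevent recovery even if its contents were liquid. Here we bleach a small spot in a large inclusion, leaving fluorescent protein next door, and mCherry refills that same spot. Could the lumen just be viscous? A soluble YFP fusion should diffuse only roughly twofold more slowly than mCherry, and uniform viscosity would slow both. Seconds versus little recovery in two minutes requires antitrypsin to be held in something much larger.

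So we can say that most of the visible Z antitrypsin is immobile over two minutes, consistent with a porous, gel-like or solid polymer network, through whose fluid spaces a small protein diffuses readily. Any minor soluble Z fraction could go unnoticed. The result doesn't establish stiffness, permanence or the molecular linkage, but it argues against both a freely mixing liquid and an impermeable aggregate.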